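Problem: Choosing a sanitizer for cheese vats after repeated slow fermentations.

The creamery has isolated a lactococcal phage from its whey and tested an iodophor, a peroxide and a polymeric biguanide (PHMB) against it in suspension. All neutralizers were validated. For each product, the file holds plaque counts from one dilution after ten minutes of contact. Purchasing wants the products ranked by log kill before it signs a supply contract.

Hold off ranking PHMB. It can clump intact phages, and each clump makes one plaque, so clumps of 100 could mimic two logs of kill. Neutralizer validation misses this because its phage never meets active sanitizer.

Retest at 2, 10, 20 and 30 minutes, plating consecutive tenfold dilutions. Counts should fall tenfold per step, and titers should not rebound beyond a water control's scatter. If either check repeatedly fails, leave PHMB unranked, with aggregation suspected. Otherwise, report only a reduction in plaque-forming units. Evidence for clumping is limited, so seek electron microscopy before crediting kill.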